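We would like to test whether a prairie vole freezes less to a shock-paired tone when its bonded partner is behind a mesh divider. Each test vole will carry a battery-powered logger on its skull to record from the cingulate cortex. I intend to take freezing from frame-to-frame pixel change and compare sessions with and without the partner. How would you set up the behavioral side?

A quick pixel-change score could report a resting vole as a frightened one. Adult male C57BL/6N mice fitted with W2100 transmitters settle nose down or with the head tilted, leaning the device on the floor or wall, and their freezing cannot be told from rest. The load may be too great, or the device may simply be unfamiliar. Voles with your logger might or might not behave similarly, so look before you condition any.

Take side-view video of three or four implanted, unconditioned voles in the test chamber. Give each a full session with the logger and another without, balancing which comes first, and total the immobility and head propping.

Normal posture and similar mobility mean you can score as planned. Otherwise, see whether a lighter logger or counterweighted support helps by repeating the films.

If propping persists, drop freezing scores from those animals and analyze their tone responses against baseline. Test the partner effect in separate voles without loggers, accepting that they may learn differently and that you cannot match activity to freezing bouts. Start with the filming, and hold the main cohort until it is done.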